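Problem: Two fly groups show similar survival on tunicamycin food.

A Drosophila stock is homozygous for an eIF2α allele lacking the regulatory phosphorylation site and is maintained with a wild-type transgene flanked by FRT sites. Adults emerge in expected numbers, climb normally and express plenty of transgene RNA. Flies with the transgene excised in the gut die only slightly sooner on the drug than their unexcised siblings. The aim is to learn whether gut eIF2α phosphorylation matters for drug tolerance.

Reporting that phosphorylation hardly matters could badly understate its role, because both groups may be deficient. Unexcised flies still make mutant protein, and abundant transgene RNA may add little wild-type protein. A supply that supports development can fail under acute stress, so that the transgene merely postpones death.

To resolve this, change the reference group.

1. Cross in an endogenous wild-type allele. Use unexcised heterozygous siblings carrying the transgene as controls.
2. Run heterozygotes and homozygotes, each with and without excision, for the entire exposure. Compare survival, gut damage and induced eIF2α phosphorylation.
3. Measure total gut eIF2α protein as a fold change, R, over flies lacking the transgene. The wild-type fraction in homozygotes is roughly (R − 1)/R, provided mutant protein is unchanged. A value well under one half is a warning, although no protective cutoff is known.
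4. Take tissue before the weakest group declines, or pilot a lower dose.

The evidence for this failure comes from one mouse line, and your transgene may rescue fully. Keep unexcised homozygotes as controls only if they match heterozygotes on all three readouts in step 2.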